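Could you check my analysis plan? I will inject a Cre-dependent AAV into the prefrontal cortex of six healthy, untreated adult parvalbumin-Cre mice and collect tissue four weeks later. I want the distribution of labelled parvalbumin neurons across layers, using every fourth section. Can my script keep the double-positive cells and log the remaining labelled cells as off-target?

Slow AAV expression is the usual concern, but four weeks allows for it.

Your script does make a stain the condition for inclusion. Such filters mislead when an insult extinguishes the stain in the very cells being studied. After prenatal valproate, for example, young neurons can lose parvalbumin yet keep enough Cre for a fast virus to label them. Rejecting them hides the effect, and one must stain for Cre at the injection age to learn which cells are reachable.

That problem needs something to suppress the marker, and your animals are healthy, untreated adults, in which Cre and parvalbumin normally agree closely. Run the script as planned, report the off-target fraction, and calculate the layer distribution for each mouse.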